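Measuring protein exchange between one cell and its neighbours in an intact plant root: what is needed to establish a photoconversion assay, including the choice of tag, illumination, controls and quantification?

A good starting point is Dendra2 on a confocal with 405, 488 and 561 nm lasers, since it is monomeric and both colours can be imaged. Fuse it to your protein under the native promoter and check that the fusion complements the mutant. Free Dendra2 reports passive movement through plasmodesmata. Avoid tetrameric Kaede, which alters size and mobility.

Mount five-day-old seedlings under an agar slab in a coverslip chamber and use a 40x or 63x water objective. Convert a region well inside the cell, starting with a few percent 405 power and increasing until the red plateaus. Image both channels sequentially every 30 to 60 seconds for free protein, or every 5 to 15 minutes for slower fusions. Keep 488 low, because it can also convert Dendra2.

The main artefact is direct conversion above and below the target, so begin in the epidermis and take a stack immediately afterwards. Include cell-autonomous H2B-Dendra2 to reveal stray conversion, unconverted roots for background, and induced callose deposition (icals3m) to test plasmodesmal dependence.

If 405 marks neighbours, try primed conversion: fast, simultaneous scanning with 473 nm (2 to 4 µW at the sample) and 635 nm (1 to 2 mW) converts mainly at the shared focus. It needs an objective around NA 1.3 and a target within about 50 µm of the coverslip. Confinement in roots is uncertain, so check with H2B-Dendra2, and it may be too slow for free protein.

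Measure background-subtracted, integrated red intensity in the donor and each neighbour, express each as a fraction of their total, and compare initial transfer rates. Use about ten roots per condition, matched for zone, with the root as the replicate. If deeper cells cannot be converted cleanly, use cell-type-specific expression and compare the protein's spread with its transcriptional domain.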